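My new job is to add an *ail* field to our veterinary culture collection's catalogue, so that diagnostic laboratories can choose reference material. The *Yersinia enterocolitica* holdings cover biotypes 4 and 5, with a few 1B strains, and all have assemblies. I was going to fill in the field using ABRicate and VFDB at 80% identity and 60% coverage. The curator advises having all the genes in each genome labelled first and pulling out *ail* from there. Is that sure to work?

For biotypes 4 and 5, yes. Annotating with Bakta 1.10.1 and extracting the gene recovers carriers that the screen misses.

Without that step, I risk cataloguing whole shelves of carriers as negative. At my intended cutoffs, with one VFDB version, ABRicate loses *ail* across collections of biotypes 2/3, 4 and 5. Nothing would warn me, because the other virulence genes still appear. Even a *Y. pseudotuberculosis* control would reassure me wrongly, since experience is that its *ail* gets picked up.

The evidence for both the failure and the fix stops short of 1B. That gives me no reason to trust the screen there, so those strains get the same treatment and a closer look.

First I'll check assembly quality and run Bakta on every genome. Next I'll write a script that finds the features annotated as *ail* and extracts them under their strain identifiers. I'll look over what it retrieves and try it on a confirmed carrier, including a 1B strain if we hold one. Then I'll fill in the field, recording the method, software and database versions, thresholds and control results.

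Could future deposits skip the extra step? To justify that, I need independently confirmed carriers of each lineage and one non-carrier, all run through the screening pipeline exactly as it stands. If every carrier shows *ail* and the non-carrier doesn't, screening is enough for those lineages. If a carrier shows *ystA* but no *ail*, I have caught the miss, though I haven't learned its cause, and annotation stays. Anything else means troubleshooting the run.

Until then, any entry resting on a blank screen result will say "not detected by the screen; carriage undetermined." I'm taking the curator's advice and annotating the whole collection.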